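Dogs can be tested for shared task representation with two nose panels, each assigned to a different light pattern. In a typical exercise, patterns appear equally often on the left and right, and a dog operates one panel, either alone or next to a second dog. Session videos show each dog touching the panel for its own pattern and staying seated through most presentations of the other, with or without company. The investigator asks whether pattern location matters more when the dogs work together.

Staying seated is the decisive detail. An animal schooled only in choosing between two panels may touch its remaining panel every time, which fixes accuracy at 50% and the compatibility effect at zero. It would need go/no-go training. These dogs already withhold, so their solo sessions are a valid control. Calculate compatible minus incompatible accuracy in each condition, and test the compatibility-by-condition interaction in a binomial mixed model with dog as a random effect. Because experience differs among laboratories, confirm withholding from the recordings whenever you test new animals.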